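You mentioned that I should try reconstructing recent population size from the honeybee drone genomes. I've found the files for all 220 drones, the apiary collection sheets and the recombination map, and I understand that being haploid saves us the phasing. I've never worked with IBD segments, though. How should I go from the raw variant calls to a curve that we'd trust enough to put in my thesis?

I'd call segments with hap-ibd, fit the curve with IBDNe, and test the pipeline on simulations.

- Start with one drone per colony, using the collection sheets, because brothers mimic a recent crash and may contribute to a false dip around 20 generations ago, even with accurate calls. Check relatedness for missed brothers, run PCA, and separate distinct populations.
- Keep biallelic SNPs with over 95% call rate and minor allele frequency above 5%. Mask regions with heterozygous calls, which flag mapping problems in haploids.
- Interpolate genetic positions, multiplying the female map distances by two thirds because only females recombine.
- Pair drones into artificial phased diploids for the software. Coding each as homozygous would count every shared segment four times.
- Begin with a 2 cM minimum, then compare 3 and 4 cM, though longer cutoffs retain relatives' long segments and weaken older estimates. Bee recombination is so high that segments are physically short, so check that they contain enough SNPs for hap-ibd's marker minimum.
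- Merge segments split by short gaps, exclude regions with extreme IBD pileups, and run IBDNe with bootstraps.

Then simulate constant and declining populations in msprime with your sample size and realistic genotyping error. The dip from relatives may not occur in bees, so check by including some brothers and running with and without segments whose common ancestor lived under 1.5 generations ago.

I'd trust the broad trend if you recover both histories and its shape survives dropping each apiary, but wouldn't date a bottleneck without independent evidence. Report roughly generations 5 to 50, remembering that queen imports and breeding also shape it.

If only a few dozen independent colonies remain, expect wide intervals, and fall back on a single LD estimate of recent size.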